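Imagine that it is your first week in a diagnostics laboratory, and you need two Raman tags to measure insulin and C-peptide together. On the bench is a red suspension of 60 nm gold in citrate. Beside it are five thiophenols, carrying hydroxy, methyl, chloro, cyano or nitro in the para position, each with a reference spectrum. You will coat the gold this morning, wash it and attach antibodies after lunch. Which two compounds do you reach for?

Many of you will include hydroxy, reasoning that a water-loving surface should stay in water. You would probably have black sediment by lunchtime. What keeps this gold suspended is electrical repulsion, and your thiol is evicting the citrate that supplies it.

So ask how strongly each substituent withdraws electrons, because withdrawing groups leave the particles more negative. You can look that up as the Hammett constant, σp. Write down the order: nitro is 0.78, cyano is 0.66, chloro is 0.23, methyl is −0.17 and hydroxy is −0.37. Notice that greasy chloro beats polar hydroxy. Methyl sits close to the danger line, around −0.2, although that line is only loosely established.

Now you may look at spectra, starting from the top. Nitro gives 1336 wavenumbers and cyano gives 2225, so you need go no further.

Then test your choice. Spin and resuspend coated and uncoated gold identically. Their absorbance near 539 nm should agree, and the closer your tags stay to the uncoated zeta potential, roughly −50 mV, the better.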